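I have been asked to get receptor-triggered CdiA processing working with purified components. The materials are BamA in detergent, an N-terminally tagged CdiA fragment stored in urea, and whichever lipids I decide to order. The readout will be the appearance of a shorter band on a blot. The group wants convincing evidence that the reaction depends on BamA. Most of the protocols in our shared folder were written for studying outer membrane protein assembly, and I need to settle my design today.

A cleavage band requires a bilayer that CdiA itself can use. It seems to attach to BamA and then insert without the gating action that assembles barrels, so I cannot borrow my lipid from the assembly protocols.

My instinct was E. coli polar extract, which sounds native and should keep background down. But it has no lipopolysaccharide, and I would probably lose the signal along with the background. Two blank lanes would tell me nothing about receptor dependence.

I will order DMPC, the best of the saturated C10–C14 phosphatidylcholines that support this reaction. I can accept about a tenth cleaving unaided when BamA should bring that to some 70% or more.

I will make BamA and empty vesicles in parallel, use about 2.5 µM receptor with 1 µM freshly diluted CdiA, and follow cleaved/(cleaved + uncleaved) for four hours at a controlled 25 °C. A receptor-binding mutant should fall to near background.

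These expectations rest on a single fragment. If mine behaves differently, I will check insertion by carbonate washing and compare other lipids with and without BamA.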